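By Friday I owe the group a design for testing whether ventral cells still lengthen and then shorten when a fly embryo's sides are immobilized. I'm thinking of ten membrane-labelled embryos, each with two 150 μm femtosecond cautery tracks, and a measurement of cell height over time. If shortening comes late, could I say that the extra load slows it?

I could only say so if the tracks were still attached when shortening happened. Tracks burned 2–5 μm below the epithelial surface put up resistance and then break loose, so late shortening might simply date the loss of load. Tracks burned at the epithelium's contact with the vitelline membrane can stay attached right through invagination. My grounds are other people's practical experience, not a depth-matched experiment, and I'll design around it.

That rules out firing in whichever plane shows the cells best. I'll go up to the vitelline contact before furrowing starts and readjust as the surface curves along each track. On our 1,030 nm rig, I'll use 40 ms per spot with 200 mW at the filled back aperture.

My field of view also has to include both tracks as well as the ventral cells. Stacks every 15–20 s will give me kymographs in which to spot detachment or ripping. I'll mark any failure on that embryo's height curve and use only the preceding stretch to describe shortening under load.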